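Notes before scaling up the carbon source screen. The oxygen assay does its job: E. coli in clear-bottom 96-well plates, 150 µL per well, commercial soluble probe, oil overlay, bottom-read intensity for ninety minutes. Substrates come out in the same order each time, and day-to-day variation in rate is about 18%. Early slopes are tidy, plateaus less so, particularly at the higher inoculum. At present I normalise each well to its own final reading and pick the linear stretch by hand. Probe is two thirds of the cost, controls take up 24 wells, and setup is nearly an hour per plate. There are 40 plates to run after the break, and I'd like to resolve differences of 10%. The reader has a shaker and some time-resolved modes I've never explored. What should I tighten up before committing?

The first thing I'd drop is normalising to the final reading, which feeds your untidy plateaus into your tidy slopes. One possible cause is that E. coli can stop swimming and settle once oxygen runs out, dimming a bottom read. That may be minor in your wells, so look for sediment after a run. Before committing, pilot these changes on three separate days.

1. Try lifetime mode, which largely removes probe amount and turbidity effects. Typical platinum porphyrin settings are 380 nm excitation, 650 nm emission and 30 µs windows at delays of 30 and 70 µs, giving a lifetime of 40/ln(first/second) µs. Failing that, normalise to the first warm reading.
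2. Convert to oxygen and script the fit over a fixed range, say 80 to 40% air saturation.
3. Use the lower inoculum, standardise harvest OD and prewarm the plate, medium and oil. The shaker stays off during reads because it brings oxygen in.
4. Twelve controls should do: six reference substrate, two without carbon, two cell-free and two sulfite zeros. Expressing rates relative to the reference should cancel much of the daily variation.
5. Test half-strength probe, which would save a third of the cost, and speed up setup with a master mix and prealiquoted substrate plates in varied layouts.

Resolving 10% takes about five independent cultures per substrate if relative rates vary by 5%, but about sixteen at 10%. If the pilot is nearer the latter, screen in triplicate and repeat only the close contenders.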